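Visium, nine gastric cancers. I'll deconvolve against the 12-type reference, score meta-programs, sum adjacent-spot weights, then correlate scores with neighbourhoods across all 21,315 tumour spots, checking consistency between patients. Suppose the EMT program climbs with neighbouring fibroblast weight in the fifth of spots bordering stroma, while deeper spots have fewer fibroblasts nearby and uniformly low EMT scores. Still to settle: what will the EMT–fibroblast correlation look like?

Each 55 μm spot captures RNA from several cells, with a little diffusing in from nearby. Those counts become both EMT scores and cell-type weights, and summing adjacent weights gives the neighbourhood value.

Pooling might seem to dilute a relationship confined to roughly 4,300 border spots. That would happen if the remaining 17,000 had widely varying EMT scores or abundant fibroblast neighbours. Instead, they are low on both axes, so they anchor the trend and add to the covariance. Their noisy ordering may soften a rank correlation, but should not erase it.

The RNA's source is lost at capture. Border spots probably contain some fibroblasts, whose VIM, FN1 and collagen transcripts count towards EMT. This could contribute substantially, but it pushes the correlation in the same direction and so affects its interpretation.

The correlation should be clearly positive, with a dense low–low cloud and a rising arm of border spots, and should recur in patients whose sections include enough border. Its exact size depends on the scatter. It shows that EMT signal concentrates near fibroblasts. Attributing that signal to malignant cells would require adjustment for each spot's own fibroblast weight and, ideally, cell-resolved staining.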